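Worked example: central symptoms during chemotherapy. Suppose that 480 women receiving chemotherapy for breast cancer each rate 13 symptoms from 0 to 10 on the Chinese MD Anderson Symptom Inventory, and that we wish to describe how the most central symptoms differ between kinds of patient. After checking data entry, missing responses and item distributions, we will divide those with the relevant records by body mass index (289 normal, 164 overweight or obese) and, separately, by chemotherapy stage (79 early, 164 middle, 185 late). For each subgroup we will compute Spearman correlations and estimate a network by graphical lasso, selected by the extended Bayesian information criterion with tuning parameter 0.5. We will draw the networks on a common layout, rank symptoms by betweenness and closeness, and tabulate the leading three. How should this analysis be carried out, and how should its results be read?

Your comparison assumes that estimation error affects each subgroup alike, so that the differences left over belong to the patients. With 13 symptoms, however, each network has 78 possible edges. A partial correlation has a standard error of roughly 0.12 with 79 women and 0.06 with 289, while many true edges will be only about 0.1 to 0.2. Betweenness depends on which paths are shortest, so a small change in one edge can reroute many paths and replace the leading symptom. Closeness is usually somewhat steadier but depends on those same paths. The noise need only exceed the gaps between neighbouring ranks, which is very likely here, and it is independent between groups, so it will not cancel.

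The groups also differ in how strongly they are pruned. The same EBIC setting generally retains fewer edges in smaller samples, so your early-stage network may look sparser than the late-stage one even if the true networks are identical. Disconnected symptoms can also make closeness undefined or zero. Floor effects add to this, because a symptom rated mostly zero at one stage can look peripheral simply because it varies little. A common layout fixes none of this.

You should therefore expect different top threes even if the kinds of patient do not differ, and the table alone cannot support that claim. Estimate the pooled network first, bootstrap the edges, and run a case-dropping bootstrap for each centrality index in each subgroup. Interpret rankings only where the correlation stability coefficient is at least 0.25, preferably 0.5. Betweenness will probably fail, and closeness may too, so favour strength or expected influence, subject to the same check. Compare groups by permutation tests that preserve their sizes, correcting for multiple comparisons, and subsample the larger groups to see what size alone produces. Report only differences that survive, treat the rest as unresolved, and do not read centrality as identifying treatment targets.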